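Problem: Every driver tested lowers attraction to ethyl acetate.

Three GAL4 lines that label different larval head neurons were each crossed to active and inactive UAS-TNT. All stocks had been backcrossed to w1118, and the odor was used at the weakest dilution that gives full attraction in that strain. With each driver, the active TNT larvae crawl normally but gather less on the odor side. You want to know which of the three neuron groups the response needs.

Cross active UAS-TNT to w1118, and find a dilution at which these driverless larvae respond normally. A deficit shared by three drivers may come from their common parent, since the active strain can lower attraction unaided. Leaky expression and insertion effects are possible but unproven causes. Inactive TNT cannot mimic a leak of working protein, backcrossing keeps the insertion, and larvae that crawl well may still smell poorly. The artifact is known from just one odorant and assay, so this cross is your check.

1. Make the driverless inactive TNT cross too. Test both driverless groups and the driver with inactive TNT groups over a dilution series.
2. Commit to the lowest concentration giving robust, matching attraction in these controls.
3. Retest all four genotypes for each driver side by side, using roughly 20 plates of 50 larvae per genotype.
4. Run a driver-by-TNT-form ANOVA with post-hoc comparisons.

Call a neuron group required at that dose only if silencing reduces attraction relative to both its inactive control and driverless active TNT. If the driverless larvae are equally impaired, no role has been shown.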